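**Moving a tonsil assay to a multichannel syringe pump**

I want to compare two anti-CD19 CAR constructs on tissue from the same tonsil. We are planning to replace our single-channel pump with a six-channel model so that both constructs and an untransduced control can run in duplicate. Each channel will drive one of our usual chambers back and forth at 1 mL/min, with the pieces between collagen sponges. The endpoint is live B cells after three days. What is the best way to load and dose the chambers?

Swap the sponges for 0.5% agarose in all six. Your new pump will deliver the same flow to the same chambers, and tonsil perfused between sponges gives up immune cells to the medium while its viability falls. Running the arms in parallel just means that all of them lose targets together. Embedded tonsil retains more cells and survives better.

On the day the tissue arrives, cut 3 mm cubes and allot four to each chamber. Enclose each set in 300 µL of 0.5% agarose at 40 °C and allow it to gel. Give every channel its own 10 mL of medium supplemented with IL-2 and IL-7. Program 3 mL forward and 3 mL back at 1 mL/min, with a five-second hold at each reversal.

After 24 hours, put one million CFSE-labeled cells of the appropriate kind into each circuit. Resist the urge to cut the tissue free. Anti-CD19 CAR T cells get from the medium into embedded tonsil, and although they amount to only a few percent of its cells at best, they bring live B cell numbers down in around two days.

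Stop the run 48 hours after dosing. Use sections to see whether each construct's cells got inside. Assess killing separately by dissociating the other cubes and comparing live B cells with the untransduced channels.

The benefit over sponges comes from one device at one flow rate, so check it if you later move to a very different flow. Split equal-sized pieces from three or more donors between the mounts, match medium and flow, and count live cells per piece on day three. If both are far below fresh tissue, examine handling and flow. Otherwise take the better mount, or sponges if they are level.

For the settings you describe, go straight to agarose and leave it on for the whole run.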